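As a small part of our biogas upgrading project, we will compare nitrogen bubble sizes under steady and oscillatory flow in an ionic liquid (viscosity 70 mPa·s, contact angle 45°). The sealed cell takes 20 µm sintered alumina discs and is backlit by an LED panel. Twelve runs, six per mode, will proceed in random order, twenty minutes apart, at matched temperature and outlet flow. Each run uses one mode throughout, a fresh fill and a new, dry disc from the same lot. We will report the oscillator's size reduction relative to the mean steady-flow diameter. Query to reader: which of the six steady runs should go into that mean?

A steady run would need leaving out if its history made it a different kind of baseline from the others, so the first suspects are those that follow an oscillatory run. Pressure pulses can change which pores are open and which hold liquid, and a reused disc could carry that state forward. Here, though, every disc starts new and dry. The fresh fill likewise removes lingering microbubbles, which might otherwise survive a twenty-minute pause at 70 mPa·s.

Wetting could also matter within a run. At a contact angle of 45°, the liquid will wick into 20 µm pores, covering a few millimetres in seconds even at this viscosity. But both modes begin with the same material in the same condition, and neither inherits pores opened by the other. If oscillation recruits different pores, that is part of the effect you are measuring.

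Discs from one lot will still vary in their largest pores, so one steady run may give noticeably bigger bubbles. The oscillatory runs draw from the same population, however, and trimming only the steady group would bias the comparison. Matching outlet flow prevents gas vented by the oscillator from masquerading as a size reduction. Matched temperature and LED lighting leave little room for viscosity differences, the sealed cell limits water uptake, and random order guards against slow drift in the stock liquid.

As for errors common to both modes, a wrong image scale would multiply both diameters equally and cancel in the relative reduction. Nothing here makes an early steady run more valid than a late one.

Use all six steady runs. Calculate the mean diameter for each, then average those six values with equal weight as your reference. I am confident the design supports this as it stands.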